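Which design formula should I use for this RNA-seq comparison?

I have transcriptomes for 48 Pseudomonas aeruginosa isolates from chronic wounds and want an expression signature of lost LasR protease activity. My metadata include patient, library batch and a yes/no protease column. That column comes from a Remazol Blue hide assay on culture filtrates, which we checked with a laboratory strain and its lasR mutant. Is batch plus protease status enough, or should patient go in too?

That yes/no column records whether a mixture of secreted enzymes could solubilise hide, and some lasR mutants still do that well despite major losses on other proteins. Your laboratory check only validates the assay for that background. Deficient isolates labelled "yes" would shrink the expression differences you are seeking, whichever formula you use.

Relabel with casein and elastin. Equalise filtrates by harvest OD600, spot 30 µL onto 6 mm disks on milk agar, and measure clearing beyond the disk after 16 hours at 37°C. Test those same filtrates with Elastin-Congo Red, reading the supernatant at 495 nm. Calibrate each assay with serially diluted wild-type filtrate, and choose boundaries between known proficient and deficient strains before looking at sequence data.

Enter "no" when both activities are low, even if hide was normal, and "yes" when both remain. Keep reproducible splits as their own category. Then fit batch and status, accounting for repeated isolates from a patient.

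Evidence for this problem is narrow, so count the changed labels to see how much it matters in wounds.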